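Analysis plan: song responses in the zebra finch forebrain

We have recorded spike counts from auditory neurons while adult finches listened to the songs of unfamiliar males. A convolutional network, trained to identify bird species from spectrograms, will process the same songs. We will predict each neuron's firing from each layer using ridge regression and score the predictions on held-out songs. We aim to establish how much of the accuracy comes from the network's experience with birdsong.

A common control is to permute the trained weights, but this can destroy song information that an untrained network would retain. That loss is then counted as a benefit of learning. The likely cause is that large trained weights, once rearranged, saturate units.

We will therefore construct the architecture with its default initialization under five seeds, loading neither trained weights nor normalization statistics. Fixed preprocessing will stay identical. Our outcome for each layer will be the trained score minus the mean re-initialized score.

To validate this control, we will fit the same ridge regression, with the same lags, to the network's input spectrogram. Early untrained layers should roughly match it. A large shortfall will prompt inspection for saturated or silent units before we interpret any benefit.

We will also report the best spectrogram baseline, selected on validation songs from candidates including a cochleagram and a log-mel spectrogram. Direct evidence on permutation is limited, and its cost depends on the stimuli, so any permuted control will be compared with the re-initialized networks on our songs.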